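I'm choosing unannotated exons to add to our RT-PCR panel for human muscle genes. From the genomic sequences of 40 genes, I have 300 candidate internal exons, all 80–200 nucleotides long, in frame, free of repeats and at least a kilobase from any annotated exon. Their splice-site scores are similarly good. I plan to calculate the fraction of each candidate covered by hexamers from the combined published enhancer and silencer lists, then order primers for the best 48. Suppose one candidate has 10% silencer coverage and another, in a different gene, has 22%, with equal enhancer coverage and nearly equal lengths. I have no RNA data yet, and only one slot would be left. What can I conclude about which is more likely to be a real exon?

The two candidates are matched for length, frame, splice-site strength and enhancer coverage, so the comparison rests on 10% against 22% silencer coverage. For a 140-nucleotide candidate, that is about 14 against 31 bases. The gap could be three separate hexamers or one short run of overlapping matches.

Real exons tend to be depleted of silencers, so the direction is sensible. However, the calculation measures matches to a list of short words, and does not measure repression in muscle. Many silencer hexamers are rich in T or contain G runs, so coverage rises and falls with base composition even in sequence that is never spliced. Pooling lists from different assays adds further chance matches.

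That matters because these candidates lie in different genes, and human genes differ considerably in background composition. A candidate at 22% within introns averaging 35% would be markedly depleted, whereas one at 10% within introns averaging 10% would be unremarkable. Those backgrounds are only illustrations, but they show that the order could reverse. Equal enhancer coverage does not remove the problem, since different compositions can produce the same total.

The other obvious distortions seem minor. Repeats have been excluded, similar lengths give similar sampling noise, and a kilobase of separation makes signals from annotated exons unlikely to intrude. An open frame is weak support at this size and is shared by both. Across all 300 candidates, though, raw coverage could fill the panel with whichever genes happen to be poor in silencer-like words.

I conclude that these percentages alone do not establish which candidate is more likely to be real. Before ordering, I would score length-matched, repeat-free windows from each candidate's surrounding intron, omitting its splice sites, and rank all candidates by how unusually enhancer-rich and silencer-poor they are against that local background. The last slot goes to the stronger contrast. I am confident that the raw gap is weak evidence, and only moderately confident that the adjusted ranking will predict inclusion in muscle.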